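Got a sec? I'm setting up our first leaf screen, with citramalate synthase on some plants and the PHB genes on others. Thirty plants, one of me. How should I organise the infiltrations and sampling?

I'd run three staggered batches of ten, each with four citramalate plants, four PHB plants and two empty-vector controls, so day effects don't masquerade as construct effects.

1. Label plants and tubes beforehand, and start cultures two days ahead.
2. Resuspend each strain to a final OD600 of 0.2, including P19, and match total density with empty vector.
3. Infiltrate two comparable leaves per plant, outline the patches and change gloves between mixes. Randomise tray positions.
4. Harvest citramalate plants on day 5. Cytosolic PHB builds up slowly and may be undetectable then, so if yours is cytosolic, re-infiltrate those patches that day with fresh cultures and harvest on day 13. Harvest at the same hour, pooling each plant's patches as one replicate.
5. Snap-freeze citramalate samples immediately and freeze-dry PHB samples. Put one control per batch on each schedule, and keep spare tissue at −80 °C.

Infiltrating Wednesday to Friday puts day 5 on Monday to Wednesday, and day 13 on Tuesday to Thursday the week after.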